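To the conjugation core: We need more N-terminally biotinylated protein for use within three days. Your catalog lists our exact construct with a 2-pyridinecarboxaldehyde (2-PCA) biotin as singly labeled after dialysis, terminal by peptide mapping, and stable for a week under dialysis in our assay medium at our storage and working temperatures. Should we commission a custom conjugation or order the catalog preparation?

Reply: Asking a reagent to hit one group among many always raises the possibility of side products that resemble the target. 2-PCAs can attach lastingly at sites other than the N-terminus or lysine, and their labels can fall off. Those problems catch people who infer position from mass, or borrow results from another protein, which is why we screen new pairings.

Your order involves neither inference. The map establishes the site for this construct with this payload, and the stability specification covers your conditions for longer than you need. Those are the criteria by which we would choose a custom reagent anyway. Order the catalog preparation and use it on your planned schedule.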